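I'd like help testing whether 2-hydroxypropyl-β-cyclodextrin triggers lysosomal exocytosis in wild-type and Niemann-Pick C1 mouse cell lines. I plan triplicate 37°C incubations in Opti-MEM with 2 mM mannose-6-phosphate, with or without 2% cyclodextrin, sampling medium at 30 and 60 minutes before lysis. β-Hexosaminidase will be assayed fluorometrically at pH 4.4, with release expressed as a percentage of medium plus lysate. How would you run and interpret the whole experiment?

Your 2% cyclodextrin is roughly 14 mM, or 14 µmol per mL against tens of nanomoles of cellular cholesterol, so it won't run out. Could extraction rupture cells? Lysis of 5% would mimic five points of release, but the hydroxypropyl form extracts much less aggressively than methyl-β-cyclodextrin, and an hour is usually tolerated. Measuring LDH in the same samples will check this.

Cyclodextrin could also bind the methylumbelliferyl substrate or alter product fluorescence. Fivefold dilution leaves about 3 mM, so expect a modest effect, which you can cancel by matching cyclodextrin across media, lysates and standards.

I would run it as planned. Wash away serum, which contains hexosaminidase, and add prewarmed medium. Opti-MEM supplies calcium, and 2 mM mannose-6-phosphate comfortably blocks receptor-mediated recapture. Spin samples to remove detached cells, lyse the monolayer in Triton, assay within the linear range and stop with alkaline glycine. Correct for volumes and the 30-minute withdrawal, then compare each line with its own untreated control. Hexosaminidase release that rises with time and clearly exceeds any rise in percentage LDH release supports lysosomal exocytosis, which surface LAMP1 staining on intact cells can confirm. Equal rises would indicate leakage.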